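When does a macrophage marker count something else? In the mouse abdomen, the protein CD115 appears on those scavenging cells, but also on apparent dendritic cells, which get added to the wrong total. A marker selects whatever carries it, including populations nobody considered when it was adopted.

Keep that in mind for this scheduling problem.

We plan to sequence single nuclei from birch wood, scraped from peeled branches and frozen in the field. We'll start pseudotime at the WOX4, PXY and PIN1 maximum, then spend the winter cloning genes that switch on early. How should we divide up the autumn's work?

Our whole winter hangs on three markers, and the counterpart of those dendritic cells could be ray parenchyma. In poplar protoplasts, rays can score highest because peeling removes most initials. Start there, and your "early" genes are late ray genes. Laboratories don't all see this, and birch nuclei may differ, so we have to find out.

Give the autumn to identifying endpoints. Hybridizing a few probes could mislead us, as rays reach right up to the cambium. Book the laser microdissector for three replicates each of rays, vessels and fibers, allowing roughly six times longer for rays. Match clusters to those whole transcriptomes, and only afterward set the direction and pick genes to clone.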